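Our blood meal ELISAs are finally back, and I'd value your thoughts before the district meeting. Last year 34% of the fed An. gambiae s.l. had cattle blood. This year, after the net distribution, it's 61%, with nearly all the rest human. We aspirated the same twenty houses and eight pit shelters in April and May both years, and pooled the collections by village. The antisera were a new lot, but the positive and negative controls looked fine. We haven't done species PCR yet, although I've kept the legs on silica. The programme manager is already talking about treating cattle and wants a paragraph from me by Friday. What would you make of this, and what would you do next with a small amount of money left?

My best bet is a species shift: nets hit An. gambiae s.s. harder, leaving proportionally more cattle-feeding An. arabiensis. A larger share of your catch may also come from pit shelters, or the same species may be diverted to cattle.

First split the results by house and pit, if labels allow, and compare numbers as well as percentages. Spend the money on species PCR, about 100 per year if you have both years' legs, linked to blood meals. With any remainder, check the new antisera against human and goat blood.

For Friday, I'd write: "Cattle blood rose from 34% to 61% of meals sampled after net distribution. This may reflect changes in species, resting site or feeding. We recommend maintaining nets and identifying species before deciding on a cattle treatment pilot."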